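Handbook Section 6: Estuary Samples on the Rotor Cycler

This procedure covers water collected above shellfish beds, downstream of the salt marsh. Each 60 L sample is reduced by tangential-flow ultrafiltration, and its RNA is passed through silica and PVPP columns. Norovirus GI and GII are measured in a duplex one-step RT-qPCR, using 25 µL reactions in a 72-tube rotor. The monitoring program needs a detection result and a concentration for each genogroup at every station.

1. Include T4 gene 32 protein (gp32) at 25 ng/µL as well as non-acetylated BSA at 400 ng/µL, both final. Marsh humics concentrate with the virus and can get through both columns. BSA alone may leave their effect almost untouched, whereas gp32 can bring heavily suppressed reactions forward by five cycles or so, probably by supporting reverse transcription.

2. For 80 reactions, add 5 µL of 10 mg/mL gp32 and 40 µL of 20 mg/mL BSA to the bulk mix, because the gp32 volume per tube is too small to pipette. Use 5 µL of template. Standards get the same mix so that their Ct values are comparable.

3. Do not swap in betaine or GC-rich enhancers, since these can stop RNA targets from amplifying.

4. Validate before routine use, because the recipe has slim support and does not work equally well in all labs. In one rotor, run target RNA spiked into the most troublesome extracts and into clean water. Cover no additive, BSA only, gp32 only, and both, with at least three tubes each.

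5. Subtract the water Ct from the extract Ct to obtain ΔCt, taking native target into account. Fold suppression is roughly (1 + E)^ΔCt, with E the efficiency as a fraction. Adopt the mix that fails least and has the lowest ΔCt.

6. Continue spiking an aliquot of every sample with both GI and GII RNA. Residual inhibition differs between assays, so neither a surrogate nor a clear-looking sample can vouch for them.

7. When ΔCt exceeds about two, dilute or clean the extract again and repeat. Dilution comes after additives because a tenfold step sacrifices about 3.3 cycles.

8. Record persistently inhibited negatives as inconclusive, since virus may still be present.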